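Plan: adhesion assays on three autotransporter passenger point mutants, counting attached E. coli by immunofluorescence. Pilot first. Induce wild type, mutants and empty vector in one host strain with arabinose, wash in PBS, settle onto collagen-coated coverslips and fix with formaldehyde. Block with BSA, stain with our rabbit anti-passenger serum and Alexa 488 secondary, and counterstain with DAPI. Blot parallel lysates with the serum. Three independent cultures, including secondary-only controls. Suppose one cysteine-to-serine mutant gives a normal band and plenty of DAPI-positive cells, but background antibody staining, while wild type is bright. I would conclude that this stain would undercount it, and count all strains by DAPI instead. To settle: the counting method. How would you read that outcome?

We have three signals reporting different things. The blot detects denatured protein from the whole cell, the immunostain mainly detects accessible passenger on fixed, unpermeabilized cells, and DAPI detects the bacteria themselves. Counting by antibody assumes that a mutant cell is as detectable as a wild-type cell, and this outcome would contradict that.

Why might the mutant be dark? Losing a cysteine could disrupt a disulfide and alter folded epitopes. With a polyclonal serum, complete loss of staining also makes failed export plausible, since protein trapped in the periplasm could still give a normal band. We cannot distinguish these here, and the distinction would matter before attributing an adhesion defect to a binding site. It doesn't affect the counting decision, though, because either way the cells are present and the antibody misses them.

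Could the stain simply have failed? Bright wild type processed alongside argues against that, and the secondary-only and empty-vector controls show whether that brightness is specific. Poor induction fits badly with the normal band, and loss of cells from the coverslip fits badly with the plentiful DAPI signal.

Now we should ask whether DAPI brings its own bias between strains. It enters fixed E. coli and binds DNA regardless of passenger folding or export. All strains share one host, and collagen-coated glass has no mammalian nuclei to obscure the bacteria. DAPI will include dead and nonexpressing cells, but we want total attached bacteria, and empty vector gives us the background attachment. Indeed, that control could never be counted with anti-passenger serum. Clumping could complicate either stain, but nothing described points to it.

I would read the outcome as you do: antibody staining risks badly undercounting this mutant and creating a false adhesion defect. I'm confident in that limited conclusion, so go ahead and count all strains by DAPI.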